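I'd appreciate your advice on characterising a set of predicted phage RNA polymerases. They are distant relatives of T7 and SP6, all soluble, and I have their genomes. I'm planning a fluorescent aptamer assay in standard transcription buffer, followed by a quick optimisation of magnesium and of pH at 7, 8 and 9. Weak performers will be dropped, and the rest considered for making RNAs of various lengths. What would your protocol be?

Aptamer fluorescence from some mined T7 and SP6 relatives peaks near pH 6.5, at around two to six times the level seen at the usual 7.5. By pH 7 most of the increase has gone, so your proposed series would give little hint of it. Since you are free to vary the pH, put 6.5 in the first screen, before you drop anything.

1. Sort out the promoters, which can make as large a difference as pH. Look for promoter-like motifs in each genome and, where you find them, try the consensus plus a few variants.

2. Test every enzyme at 6.5 and 7.5, with T7 for reference. You can use a 240-nucleotide Broccoli aptamer, 10 µM DFHBI-1T and a 4-hour incubation at 37 °C. Make sure the buffer holds its pH, and don't count on Tris below 7.

3. For the optimisation, replace your whole-unit series with half-unit steps from 6 to 9. Simply adding pH 6 would be inadequate. An enzyme can lose most of its peak signal there, leaving two low readings on either side of a maximum you never sampled.

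4. Build the shortlist from whichever of the two screening signals is higher for each enzyme.

5. Verify the benefit with the RNA you actually want, since part of the fluorescence gain could come from the buffer's identity or from pH acting on the reporter. Set up paired reactions at measured pH 6.5 and 7.5 in one buffer that covers both. I would try Bis-Tris propane first and adjust from there. Load the same volume of each on a denaturing gel and compare full-length product.

For your longer RNAs, expect enzymes with this acidic peak to yield less on mRNA-length templates, even at 6.5, than T7 does at 7.5. Give those jobs to T7 until a newcomer produces as much intact transcript.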